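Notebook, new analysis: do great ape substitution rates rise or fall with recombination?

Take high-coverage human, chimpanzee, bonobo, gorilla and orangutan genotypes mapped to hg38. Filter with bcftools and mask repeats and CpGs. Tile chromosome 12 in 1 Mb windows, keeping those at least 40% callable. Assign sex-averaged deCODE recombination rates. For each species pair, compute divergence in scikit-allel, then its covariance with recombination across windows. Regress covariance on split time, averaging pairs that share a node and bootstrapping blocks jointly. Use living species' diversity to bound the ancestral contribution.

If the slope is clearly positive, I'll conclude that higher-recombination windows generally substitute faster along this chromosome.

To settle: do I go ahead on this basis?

Divergence in a window combines substitutions since the split with diversity in the ancestor. Its covariance with recombination should therefore grow with split time if substitution rate tracks recombination, while a constant ancestral contribution falls into the intercept. Averaging by node and bootstrapping jointly handle shared branches sensibly.

The ancestral term may not be constant, since linked selection ties diversity to recombination and older ancestors may have had larger populations. Living diversity gives only a rough bound, but the plan does address this, and the long orangutan branch helps separate the effects. Hotspot turnover worries me less, because megabase-scale rates are fairly conserved. Masking CpGs removes the worst repeated mutation, and biased gene conversion is a real contributor to substitution, so it doesn't undermine a claim about substitution rates.

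My larger concern is the step from a positive slope to the word "generally". Covariance weights windows by how far they lie from both means. Chromosome 12 supplies roughly 130 windows at most, and its highest recombination rates cluster near the ends. Ape subtelomeric regions also tend to have elevated divergence. A handful of terminal windows, extreme on both axes, could therefore supply most of the covariance while the interior has a flat or even negative relationship, though results on such a reversal differ between labs.

Because that terminal excess accumulates with time, it would produce just the clean slope I'm looking for. The callability filter wouldn't remove it, since it can be real signal in well-mapped sequence. Nor would the bootstrap reliably expose it, because most resamples would still contain some terminal blocks.

I'll go ahead with one added check: plot each window's contribution to the slope along the chromosome and refit without roughly the terminal 10 Mb at each end. I'll say "generally" only if the interior slope stays positive beyond the ancestral allowance, and otherwise report an effect concentrated at the ends. I'm fairly sure this risk is substantial, though I can't predict whether the interior trend will survive.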